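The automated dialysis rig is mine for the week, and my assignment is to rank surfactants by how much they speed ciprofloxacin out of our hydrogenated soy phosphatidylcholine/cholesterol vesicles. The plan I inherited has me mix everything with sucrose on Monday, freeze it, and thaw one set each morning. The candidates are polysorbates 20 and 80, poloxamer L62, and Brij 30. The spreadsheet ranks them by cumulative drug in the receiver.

I should mix each set fresh if the ranking is meant to describe liquid formulations, because Monday's freeze would change what I am ranking. Polysorbate 80 and poloxamer L62 are liable to come back as lumps of lipid, sugar notwithstanding. Polysorbate 20 and Brij 30 should stay dispersed, but their main contribution will be drug already loose at thaw. That drug will cross the dialysis membrane gradually and look like fast release, while the crystallized drug inside the vesicles escapes at around half its unfrozen pace.

If frozen samples are required, I will first freeze a little of each, look for sediment or rising haze at thaw and thirty minutes later, and drop the failures. For the survivors, I will measure the burst percentage, B, by rapid filtration. Then I will compare each curve with B + (1 − B/100) × F(t), where F(t) is percentage release from vesicles frozen without surfactant. Timed filtrates will keep membrane lag out of that comparison. A match means the surfactant changed only the burst. Since the halving is a lightly replicated estimate, I will run never-frozen vesicles too.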